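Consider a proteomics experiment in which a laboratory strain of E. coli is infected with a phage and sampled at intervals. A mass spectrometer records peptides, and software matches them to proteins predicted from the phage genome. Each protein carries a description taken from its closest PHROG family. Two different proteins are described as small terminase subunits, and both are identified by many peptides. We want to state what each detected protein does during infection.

Each description is the end of three links. Peptides identify a protein, sequence similarity places that protein in a family, and an earlier annotation gives the family its name. Peptide scores test the first link, and the family E-value tests the second. Neither tests the third.

It follows that the chance of a correct description is approximately P(correct protein) × P(correct family, given the protein) × P(correct name, given both). Better spectra and stronger matches raise only the first two factors. Related genomes inherit the same name, so their agreement adds nothing to the third. We need evidence from outside this chain, which leads to the following steps.

1. Secure membership. Build HHblits profiles against UniRef30 and compare them with PHROG, requiring probability of at least 80% and E-value of at most 1e-4.
2. Count normally single roles across the whole genome, including undetected proteins. With two small terminase subunits, favor the one encoded beside the large subunit and investigate the other.
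3. Search every profile against pdb70, since a misnamed protein never appears among the unknowns. Consider hits with probability above 80% and E-value below 1e-3. Check coverage, because one small domain cannot establish a whole protein's function.
4. Read the neighboring genes, which often share a pathway. Mosaic genomes make odd position insufficient by itself.
5. Override the name when structure and context agree on an alternative, recording the original label, release and evidence. Keep it when they support it, and report uncertainty when they conflict or are uninformative.
6. Confirm that relatives share the arrangement and that another gene fills any essential role removed.

For phrog_800, named "terminase small subunit" in September 2021, this reasoning gives "putative deoxynucleoside kinase". In Kuttervirus, it duplicates a role filled by the distant terminase pair, sits among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Its activity remains inferred, and one such case cannot tell us how often family names are wrong.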